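A reference that is assumed to do nothing will conceal an effect if it acts in the same direction. Antiviral coatings, for example, are often judged against bare steel. During long wet contact, steel itself can sharply reduce recoverable virus, so a working coating looks useless. An inert plastic surface exposes the problem. Any active reference can distort a measurement in this way.

Consider a worked case.

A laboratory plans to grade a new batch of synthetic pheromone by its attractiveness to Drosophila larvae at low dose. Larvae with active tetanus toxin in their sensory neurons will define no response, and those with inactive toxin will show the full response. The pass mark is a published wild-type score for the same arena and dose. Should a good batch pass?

It may fail. Like the steel, the inactive toxin is trusted to leave things unchanged. If it lowers attraction, the larvae's shortcoming will be blamed on the chemical, and sound material discarded.

Expressing inactive toxin can reduce attraction to a level between those of non-expressing and silenced larvae, although the cause is unproven and the loss does not always occur. Grade the batch with larvae expressing neither toxin, matched in background and tested in the same sessions. Compare their mean with the pass mark, and regard the inactive-toxin score as possibly too low.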